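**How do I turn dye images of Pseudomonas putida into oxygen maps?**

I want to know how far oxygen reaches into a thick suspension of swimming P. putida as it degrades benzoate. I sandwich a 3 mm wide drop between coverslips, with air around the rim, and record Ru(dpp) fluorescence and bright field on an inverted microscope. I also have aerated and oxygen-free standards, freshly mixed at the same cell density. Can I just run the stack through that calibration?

**Best answer**

Apply it only where the cells still swim. If the centre runs out of oxygen, cells there can stall and sink, forming a carpet that scatters light between dye and objective. Oxygen also dims the dye, so that region looks aerated. Your mixed standards have no carpet and won't reliably correct for it.

In every frame, outline the dense centre from bright field, since it can grow or shrink. Confirm at high magnification that its cells have stopped, then mask it and label it "inferred anoxic". Frames without a core can be converted whole.

Outside the mask, subtract background and average by distance from the rim, flagging any crowded band at the air interface. For linear Stern–Volmer quenching, use c/c_sat = (F₀/F − 1)/(F₀ − 1), where F = I/I_air and F₀ is your oxygen-free standard's F.

Oxygen should approach zero at the mask. The bias hasn't been quantified, but an apparent rebound further in reveals it. Check that your benzoate dose doesn't itself stop aerated cells swimming, because settling would then say nothing about oxygen.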